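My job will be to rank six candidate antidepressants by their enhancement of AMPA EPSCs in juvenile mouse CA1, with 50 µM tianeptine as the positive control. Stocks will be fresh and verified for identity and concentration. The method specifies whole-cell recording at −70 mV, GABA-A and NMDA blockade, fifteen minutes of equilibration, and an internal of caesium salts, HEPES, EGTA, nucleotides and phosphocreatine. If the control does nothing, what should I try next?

Anyone would suspect a bad stock first, but ours will be fresh and verified. I'm more interested in the equilibration, which really means making the inside of a neuron resemble a short list of ingredients. Whatever is small, mobile and missing from that list gets depleted. If it normally keeps my signal low, the assay will produce the increase by itself, and compounds that work by the same route will score zero.

I see no polyamines on the list. They hold back calcium-permeable AMPA receptors, and in CA1 their loss can more than double the current even at −70 mV. That would be finished before my first sweep. I could lose the control, along with every candidate that acts like it.

So I'll make up the internal with 100 µM spermine. That can allow tianeptine, and δ agonists too, to enhance EPSCs under GABA-A blockade. Relief of postsynaptic polyamine block is the likely explanation, though it's an inference, and experience differs enough among labs that I need my own evidence.

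I'll alternate the two internals and start recording at break-in. With spermine, the mean at 10–15 minutes should be close to that of the first 30 seconds, and tianeptine should raise it over the next 10–20 minutes. If so, I'll run all six that way. Any candidate that favours µ receptors will also get field recordings with and without GABA-A blockade, since some µ agonists seem only to disinhibit.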